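How can something be in the tube and missing from the data? Some single-cell assays count each gene's RNA with about three probes. One probe may supply nearly all the signal, possibly because the others bind or join poorly, so genes with fewer working probes look scarce.

Or take Capture-SELEX, which searches for RNA switches by tethering candidates to a short strand and collecting those that a ligand releases. An RNA that folds over its docking site washes away beforehand, however good a switch it is. Both methods report what they recover well.

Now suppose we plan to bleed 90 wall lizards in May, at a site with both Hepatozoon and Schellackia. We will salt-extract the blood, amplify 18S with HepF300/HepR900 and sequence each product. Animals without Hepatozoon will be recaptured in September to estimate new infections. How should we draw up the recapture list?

That list rests on absence after a single copying step. Whenever templates copy unequally, the favoured one can crowd out the rest, and repetition reproduces the distortion. Our primers are the selective tether, and a hidden parasite is the discarded switch. If we overlook an infection in May and find it in September, we will wrongly call it new.

Which parasite loses is something you have to know. Although designed for Hepatozoon, these primers favour eimeriorinids such as Schellackia in mixed infections, and the trace can look perfectly clean. So mark every Schellackia animal "Hepatozoon undetermined". Retest it with hemogregarine-specific primers, such as the HEMO pair, or melt-curve qPCR. Gamonts on a smear take it off the list, but only a negative independent molecular test puts it on. Check animals with no band by qPCR too, since conventional PCR also misses light infections.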